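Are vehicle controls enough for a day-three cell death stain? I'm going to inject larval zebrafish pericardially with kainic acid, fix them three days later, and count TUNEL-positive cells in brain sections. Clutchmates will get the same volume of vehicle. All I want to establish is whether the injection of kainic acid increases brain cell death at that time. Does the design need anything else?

Your vehicle comparison is enough. This injection does call for an extra measurement when someone wants to describe later seizures as spontaneous. Kainic acid stays in the larval head for days, so they would have to show that seizures continue with head levels near blank.

You are asking only whether kainic acid increases cell death. The answer is the same whether the cells die from the initial insult or from continued exposure, since both are effects of the drug you gave. Measuring clearance would not change it.

Assign clutchmates at random, process both groups together, and include the usual positive and no-enzyme staining controls. Count matched brain regions blind to treatment. Combine sections into one value per larva, repeat with independent clutches, and estimate the difference between groups while accounting for clutch.

Go ahead as designed, and if counts are higher than with vehicle, report that kainic acid increased brain cell death three days after injection.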